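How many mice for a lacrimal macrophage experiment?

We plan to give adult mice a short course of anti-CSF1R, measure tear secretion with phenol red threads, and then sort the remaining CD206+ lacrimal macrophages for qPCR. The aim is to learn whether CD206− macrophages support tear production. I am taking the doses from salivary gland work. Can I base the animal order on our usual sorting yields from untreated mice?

No, because that assumes the CD206+ cells will survive. Even in the adult mouse submandibular gland, where CD11c+CD206− cells are clearly depleted, labs disagree about whether CD206+ cells mostly persist or fall steeply. Similar macrophages in other tissues can be hit hard, so your gland needs its own check. Losing both would starve your sort and stop you assigning any change in tears to one subset.

Put three or four mice through your intended schedule, with the same number of age- and sex-matched isotype controls. Digest one lacrimal gland per animal and use counting beads to get each subset's absolute number, as frequencies can conceal a shared decline. Stain sections of the opposite gland for IBA1 and CD163, confirming that CD163 tracks CD206 there. Selectivity requires both methods to show CD206− cells down and CD206+ cells maintained.

For now, pencil in 5–20% of normal yield, which is only a budgeting guess. Mice per replicate equals 1.5 times the cells needed, divided by yield per treated mouse, rounded up. Order the pilot animals now and size the main order from their yields.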